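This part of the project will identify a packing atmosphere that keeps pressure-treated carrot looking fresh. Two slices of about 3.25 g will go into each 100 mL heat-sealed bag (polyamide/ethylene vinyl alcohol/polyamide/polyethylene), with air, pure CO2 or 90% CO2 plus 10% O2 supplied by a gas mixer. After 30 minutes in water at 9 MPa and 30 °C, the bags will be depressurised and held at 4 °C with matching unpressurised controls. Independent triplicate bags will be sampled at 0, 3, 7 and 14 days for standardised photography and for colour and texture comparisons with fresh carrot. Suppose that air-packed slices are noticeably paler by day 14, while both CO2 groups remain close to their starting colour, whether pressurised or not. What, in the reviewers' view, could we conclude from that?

Cut carrot pales mainly through surface drying, wound-induced lignification and carotenoid oxidation. Sealed bags limit drying similarly in all groups, while high CO2 and reduced oxygen slow wound metabolism and oxidation. The ethylene vinyl alcohol layer greatly restricts gas exchange with the outside.

We considered whether respiration would erase the differences between atmospheres. At a rough rate of 1 mL of oxygen daily, 6.5 g of chilled carrot could use much of the oxygen in a bag over two weeks. However, air packs would remain far poorer in CO2 than the others, and that drift is part of how a real pack performs. It does not undermine the comparison.

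With independent triplicates and matched unpressurised controls, the applicants could conclude that both CO2-rich atmospheres preserve colour better than air for 14 days at 4 °C. The benefit neither requires the pressure treatment nor is lost through it, and it survives an initial 10% oxygen. Either atmosphere meets the colour objective, and the texture results can guide the choice between them.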